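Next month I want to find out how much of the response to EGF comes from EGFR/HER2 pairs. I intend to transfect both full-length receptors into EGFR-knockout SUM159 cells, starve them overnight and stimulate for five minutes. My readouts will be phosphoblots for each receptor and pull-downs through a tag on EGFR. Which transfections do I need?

A quick wild-type experiment would have me crediting EGFR/HER2 with phosphorylation that EGFR homodimers also produce. EGF induces both dimers, and finding HER2 on my beads would show association without dividing up the signal. Purifying the pair is no automatic escape either, since even tethered, doubly purified, kinase-deleted material can show about half homodimers by cryo-EM.

What separates them is the dimerization arm. The homodimer needs EGFR's, whereas the heterodimer needs only HER2's. I'll therefore replace EGFR residues 266–281, numbered with the signal peptide, with a glycine–serine linker. EGFR self-association and EGF-induced EGFR phosphorylation fall strongly with this change, while HER2 binding and phosphorylation persist. The fall need not reach zero, so I'll measure leftover self-association using two differently tagged copies of EGFR.

For a negative control, I'll replace HER2's arm, residues 270–285. That makes four main transfections: both wild type, each mutant with its normal partner, and both mutants. I'll run each with and without EGF at comparable expression, and read the heterodimer response from arm-replaced EGFR with normal HER2.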